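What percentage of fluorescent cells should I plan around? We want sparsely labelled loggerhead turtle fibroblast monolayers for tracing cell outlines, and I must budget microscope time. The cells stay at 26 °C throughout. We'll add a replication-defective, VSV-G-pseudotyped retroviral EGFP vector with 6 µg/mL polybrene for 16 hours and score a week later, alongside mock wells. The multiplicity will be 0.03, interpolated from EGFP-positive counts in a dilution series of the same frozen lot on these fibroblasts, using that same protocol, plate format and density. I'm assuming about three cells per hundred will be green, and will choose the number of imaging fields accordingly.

At a multiplicity of 0.03, Poisson statistics put the fraction of cells receiving at least one effective vector at about 2.96%. The question is whether that multiplicity describes successful expression in these particular cells.

A titer borrowed from mammalian cells at 37 °C could be badly misleading. Turtle cells at 26 °C might differ in entry, reverse transcription, restriction or promoter activity, and slow division would hinder a vector that needs mitosis. Here, though, the titer comes from green cells counted in the same fibroblasts under the same protocol. Those losses are already included, as are polybrene effects, EGFP maturation and any silencing during the week. Discounting for them again would count them twice. The shared frozen lot, plate format and density also make differences in potency or delivery small, and interpolation keeps the dose within the measured range.

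Cell division during the week should preserve the percentage, since labelled and unlabelled cells both multiply, and any modest growth difference was also present in the titration. The vector cannot spread. Labelled daughters may sit together, so some green cells will appear in pairs or small groups, as they would have in the dilution series.

Sampling will make individual fields uneven. A field containing 100 cells should average three green ones, with about one field in twenty empty, or more if daughters cluster. Finding 100 green cells therefore takes roughly 3,400 cells, or 34 such fields.

Planning around 3% is well supported, and the imaging time can be budgeted on that figure with good confidence.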